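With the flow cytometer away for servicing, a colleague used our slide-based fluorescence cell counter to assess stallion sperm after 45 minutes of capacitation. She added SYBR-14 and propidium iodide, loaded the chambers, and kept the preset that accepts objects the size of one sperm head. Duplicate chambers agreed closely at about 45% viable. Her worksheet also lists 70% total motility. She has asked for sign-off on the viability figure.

I would withhold approval, because 70% of the sperm cannot be swimming if only 45% are alive. The size preset acts just like a cytometer gate. Motile sperm bind one another during capacitation, the software rejects those oversized objects, and solitary dead sperm become overrepresented. Duplicates agree because they share the bias. A total acrosome reaction count on the same objects would also run high.

Please open the raw images and look for rejected groups of joined heads. Widening the size limit will not help, as each group would still count as one cell, and breaking them up alive would create membrane damage.

Instead, label a new sample for 30 minutes with a fixable dead-cell dye that the counter can detect. Preserve it in 2% paraformaldehyde. Then use 1% Triton X-100 for 10 minutes followed by Accumax, washing before each. Detect all cells with a compatible nuclear counterstain.

This preparation was developed for flow cytometry, so check it on the counter. Images should show single sperm, and viability should be near or above freshly measured motility.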